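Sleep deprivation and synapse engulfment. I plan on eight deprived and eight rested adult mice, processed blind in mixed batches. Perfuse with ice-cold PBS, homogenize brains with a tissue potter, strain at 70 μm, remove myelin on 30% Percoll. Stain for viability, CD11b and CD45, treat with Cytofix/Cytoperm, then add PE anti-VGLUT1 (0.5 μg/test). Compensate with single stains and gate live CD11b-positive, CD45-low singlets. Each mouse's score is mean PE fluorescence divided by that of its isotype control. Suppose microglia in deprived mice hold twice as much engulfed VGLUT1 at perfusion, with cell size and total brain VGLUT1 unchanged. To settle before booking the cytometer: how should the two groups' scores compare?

Pottering releases abundant synaptic fragments, some of which could stick to microglia and stain as though engulfed. Cold handling suppresses fresh uptake, and Percoll and washing remove much loose debris. With total VGLUT1, cell size and processing matched, the remainder should add similar signal to both groups. It would have to swamp the internal pool to hide a doubling, or be considerably greater in rested mice to reverse it, and nothing here suggests either.

Fixation adds to the cells' own autofluorescence, which appears in both the stained and isotype tubes. This compresses the fold change, but cancelling it would require a substantial background increase confined to deprived mice, which the raw isotype values would reveal. Saponin permeabilization is reversible, but the kit's usual Perm/Wash buffer maintains antibody access, and a fixable viability dye preserves the live gate.

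Deprived mice should therefore score higher, by less than twofold. As a rough illustration, one unit of background, half a unit of adherent debris and one unit of engulfed signal give a rested score of 2.5. Doubling the engulfed part gives 3.5, a 1.4-fold difference. The design is suitable for detecting that increase, although the score ratio will understate it.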